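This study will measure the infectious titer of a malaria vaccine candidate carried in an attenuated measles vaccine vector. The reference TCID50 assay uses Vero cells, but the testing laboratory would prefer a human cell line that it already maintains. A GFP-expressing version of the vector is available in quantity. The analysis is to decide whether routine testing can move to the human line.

**Test material.** The decision will rest on the malaria construct itself. Agreement obtained with GFP will not count toward acceptance.

**Rationale.** An endpoint titer requires both infection and recognition of infected wells, and a setup can serve a reporter well while reading low for a vaccine. In Newcastle disease virus, a spike-expressing vector reads lower on HEK293 in DMEM than on Vero in VP-SFM, whereas the GFP vector reads similarly on both. That gap is established for that one vaccine vector, so neither a gap nor agreement is assumed for measles.

**Measurements.** One stock of the malaria construct will be titrated in triplicate in each setup, with uninfected controls. Each cell line will be tested in its intended routine medium, and conclusions will apply to that combination.

**Analysis.** Titers will be calculated by Spearman–Kärber, and the difference in mean log10 titer will be compared with the variation among replicates.

**Decision.** Routine testing will move to the human line if the vaccine's titers agree, and will remain on Vero if the human line reads lower.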